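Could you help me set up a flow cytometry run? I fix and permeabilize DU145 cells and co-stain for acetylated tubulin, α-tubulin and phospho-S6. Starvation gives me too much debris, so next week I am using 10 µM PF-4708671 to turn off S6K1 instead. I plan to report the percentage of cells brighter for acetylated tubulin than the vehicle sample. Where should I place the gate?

Use the whole distribution, because your cells will probably get dimmer and an upper gate would largely hide that. Starvation and this inhibitor both silence S6K1, but starvation strips phosphate from Thr389 while the inhibitor makes it accumulate. The dephosphorylated protein is thought to promote acetylation, so you may effectively be depleting it.

Set detector gains to leave room below the vehicle peak. Collect a range of doses at three hours and a range of times at 10 µM, with solvent controls, and retain a brief starvation arm with a fixable viability dye. For intact single cells, calculate acetylated over total tubulin fluorescence after background correction. Report the treated median divided by the control median.

Save cells to blot for phospho-Thr389, total S6K1, phospho-S6 and total S6. Higher phospho-Thr389 alongside lower phospho-S6 means the drug is working. Starved cells should lose both and gain acetylation.

Evidence for the decrease is sparse, so let your titration establish whether it holds in DU145. Either way, conclusions about stress must come from the starved cells.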